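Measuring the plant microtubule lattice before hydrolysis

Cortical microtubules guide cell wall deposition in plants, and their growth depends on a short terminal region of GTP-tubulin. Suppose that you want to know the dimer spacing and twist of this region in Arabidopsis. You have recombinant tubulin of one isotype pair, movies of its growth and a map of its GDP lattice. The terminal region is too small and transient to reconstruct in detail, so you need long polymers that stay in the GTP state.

Replacing the catalytic α-tubulin glutamate with glutamine (Q) seems the gentlest solution, but a polymer probably magnifies any defect repeated throughout it. Human αE254Q nucleates nearly threefold too fast, elongates too quickly, curves and expands only half as much as the best mimic. The asparagine mutant (N) grows slowly and binds EB3 patchily. A little Q in mostly N corrects both sets of faults.

Prepare both plant equivalents and start at one part Q to four parts N, with 10 µM tubulin and 1 mM GTP. This proportion is established only for human α1B/βIII, so measure seeded growth across 5–30% Q, including pure mutants and wild type. Fit v(f) = v₀ + A[1 − exp(−f/f₀)], where f is the Q fraction and the other parameters are free. Solve for wild-type speed, requiring straight growth and continuous EB decoration.

Accept the blend only if its on-rate, nucleation, persistence length and protofilament number also resemble wild type. Confirm incorporation by mass spectrometry, then report the mimic's geometry from undecorated, unsymmetrized 13-protofilament reconstructions.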